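Does the same opportunity always draw the same response? Purified insulin-producing rat cells divide when given a glucocorticoid early in serum-free culture. Offer it first on day six and they fail to respond, although they remain alive. The reason is unknown, but the pattern is widespread: the days before a test help determine its result.

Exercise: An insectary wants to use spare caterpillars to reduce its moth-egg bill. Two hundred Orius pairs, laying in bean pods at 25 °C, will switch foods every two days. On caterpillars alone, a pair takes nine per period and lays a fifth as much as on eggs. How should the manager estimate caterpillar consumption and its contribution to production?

Solution: A figure from one way of life is being considered for another, although bodily condition lags behind a change in circumstances. The caterpillars are the stimulus, like the hormone, and the preceding egg days are the time in culture. Bugs fresh from rich food may respond weakly. Assuming nine per pair would exaggerate consumption and credit caterpillars with offspring that moth eggs paid for. Unlike the cells' delay, this history is the purpose of the plan, so it must be measured rather than removed.

Orius can largely wait out two days, probably on reserves, and eats about a third as many caterpillars even without an alternative. Start from 0.3 × 9 × 200, or 540 per caterpillar period, rather than 1,800, and rear enough to offer a surplus. Pilot several cycles, counting survivors against predator-free dishes. Compare the alternation with each food alone, no prey, and eggs alternating with nothing, starting half the alternating pairs on each phase. If eggs alternating with nothing yield as many offspring as eggs alternating with caterpillars, the caterpillars are adding little.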